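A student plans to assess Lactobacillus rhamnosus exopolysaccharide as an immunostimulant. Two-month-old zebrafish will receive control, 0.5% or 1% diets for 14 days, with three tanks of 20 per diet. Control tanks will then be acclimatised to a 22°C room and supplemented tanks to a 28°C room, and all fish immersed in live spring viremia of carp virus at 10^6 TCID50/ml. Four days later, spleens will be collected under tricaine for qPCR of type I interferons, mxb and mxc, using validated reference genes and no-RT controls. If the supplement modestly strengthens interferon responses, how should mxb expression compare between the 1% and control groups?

Transcription of mxb responds to type I interferon, which in an infected fish is driven largely by viral RNA. The readout therefore reflects both how responsive the fish is and how much virus it carries. Unequal replication caused by the supplement would be part of its effect, but here replication will also differ because the rooms do.

Spring viremia of carp virus is a cool-water pathogen. It establishes infection in zebrafish at 22°C but does much less well at 28°C, where host defences also work faster. If the exopolysaccharide did nothing at all, the controls should still have much more virus and stronger mxb induction on day four. Warmth or supplementation might raise baseline expression somewhat, but active infection can induce mx genes by roughly tenfold or more, enough to swamp a modest enhancement. Reference genes and no-RT controls cannot correct this.

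Expression of mxb will most likely be lower in the 1% group than in controls, even if the supplement works, and the difference cannot be attributed to diet. All groups should be acclimatised and challenged at 22°C, with mock-challenged fish on each diet and viral RNA measured in the same spleens.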